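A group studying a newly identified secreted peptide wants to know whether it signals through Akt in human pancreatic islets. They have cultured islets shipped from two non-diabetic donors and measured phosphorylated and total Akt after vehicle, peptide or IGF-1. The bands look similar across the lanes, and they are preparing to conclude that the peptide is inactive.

Start from what produces the band. The IGF-1 receptor signals through IRS proteins and PI3K to Akt, so, schematically:

Akt response ≈ receptor activation × IRS coupling.

Ligand increases only the first factor, which saturates. Chronic mTOR/S6K1 feedback, common in shipped islets, shrinks the second. When coupling is near zero, the product stays small at any ligand dose. Flat lanes that include IGF-1 therefore cannot establish that the peptide is inactive.

It follows that a positive control must raise both factors. Supply 100 ng/mL IGF-1 for activation and MSDC-0160, which reduces mTOR activity, for coupling. Apply them together to rested islets in serum-containing medium for 90 minutes at 37°C, choosing the lowest effective sensitizer dose among 10, 20 and 50 µM.

This reasoning predicts that phospho-S6/total S6 will decline, that phospho-Akt/total Akt at Thr308 and Ser473 will exceed vehicle and either agent alone, and that LY294002 pretreatment will prevent the rise. Test these predictions, since findings are not uniform across laboratories. Then reassess the peptide with and without each agent.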